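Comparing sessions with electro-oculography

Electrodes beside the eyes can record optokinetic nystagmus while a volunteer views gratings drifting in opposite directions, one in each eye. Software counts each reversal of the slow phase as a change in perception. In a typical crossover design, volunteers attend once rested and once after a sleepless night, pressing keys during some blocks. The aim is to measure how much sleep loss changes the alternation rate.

The measured change probably understates the real one, even if automatic counts correlate with reports near 0.9. Steady false alarms plus proportional misses would inflate low rates and deflate high ones, without any selective loss of brief percepts. Evidence for this is limited, so calibrate your own detector. For each session type, fit measured rate = h × reference rate + f, using key presses and checking against physical motion reversals. If the sessions share coefficients, divide the measured change by h. Otherwise, correct each separately as (measured rate − f)/h. Report raw and corrected changes.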